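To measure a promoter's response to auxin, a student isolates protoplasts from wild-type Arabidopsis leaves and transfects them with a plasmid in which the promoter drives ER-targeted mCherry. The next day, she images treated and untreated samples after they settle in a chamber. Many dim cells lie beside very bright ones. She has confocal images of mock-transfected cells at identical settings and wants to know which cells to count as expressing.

A cell can contain reporter because it made the protein or because it received it. Receipt matters in intact plant tissue, where an ER-targeted construct can yield some free mCherry that crosses plasmodesmata. Dim neighbors then show nuclear and cytoplasmic signal, while the source shows an ER network.

These cells, however, were made into protoplasts before they received the plasmid. Removing the walls severed their plasmodesmata before any reporter existed, and settling side by side does not reconnect them. The imported contribution is therefore absent, leaving each cell's own product plus background. Even mCherry that misses the ER reports expression in the cell that contains it.

The usual analysis follows. She should outline intact cells, measure mean intensity in unsaturated sections, and set a positive threshold from the mock-transfected cells. Dim cells above that threshold count as expressing, whatever lies beside them. She can then compare positive fractions and background-subtracted intensities between treatments across replicate transfections. Wide variation in brightness is expected because protoplasts take up different amounts of plasmid.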